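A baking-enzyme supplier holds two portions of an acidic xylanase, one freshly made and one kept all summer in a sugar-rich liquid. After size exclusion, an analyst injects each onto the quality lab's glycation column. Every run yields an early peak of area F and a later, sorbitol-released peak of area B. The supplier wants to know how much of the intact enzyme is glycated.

A boronate column's bound peak contains both glycated protein, G, and nonspecifically adsorbed protein, N. Thus B/(B + F) = (G + N)/(B + F), which overshoots by N/(B + F) when capture is complete.

Standard loading conditions, meaning 250 mM ammonium acetate and sometimes magnesium, can enlarge N. Plain 100 mM ammonium acetate, pH 8.6, can shrink N while preserving most of G. Fresh enzyme mainly reveals N, so trim salt against it while results remain repeatable. Recovering all of B takes around 400 mM sorbitol. Support is limited to one enzyme, so identify each peak's contents by mass spectrometry.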